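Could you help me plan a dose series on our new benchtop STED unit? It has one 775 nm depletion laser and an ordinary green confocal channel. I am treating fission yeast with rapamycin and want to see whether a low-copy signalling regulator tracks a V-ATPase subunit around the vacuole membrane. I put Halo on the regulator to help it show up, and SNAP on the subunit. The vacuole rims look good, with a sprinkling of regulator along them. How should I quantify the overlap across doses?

I would change the tags before running the doses. That sprinkling tells you the regulator reaches the vacuole, but with partial labelling and few photons per STED spot, its ups and downs may be mostly chance. Noise weakens correlation, so a dose that merely changes the regulator's abundance could seem to change its placement.

Give Halo, usually the better-labelling tag, to the V-ATPase subunit, and image it with silicon rhodamine and your depletion laser. Make a regulator-GFP fusion for the green confocal channel. Acquire green first or interleave the two, and check their alignment.

Start with the dose that gives the least regulator. My preference comes from signal quality rather than a measured bias, so check that the GFP profiles recur in repeat frames. Keep your present strain to confirm location.

Then trace each rim in STED, read both intensities along it and compute Pearson's r. Compare that with circularly shifted profiles, and plot GFP intensity beside it. Match vacuole sizes, and treat touching rims separately. You will be measuring co-distribution at roughly 250 nm.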